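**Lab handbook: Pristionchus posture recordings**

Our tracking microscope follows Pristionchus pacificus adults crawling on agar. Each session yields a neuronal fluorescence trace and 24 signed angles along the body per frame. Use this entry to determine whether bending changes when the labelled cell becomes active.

Most people first total the absolute angles, but opposing changes in undulation and turning can cancel there.

1. Fit principal components to pooled wild-type postures, including turns, so animals share one reference.
2. Reconstruct each frame from the first two. Check for travelling waves, because this procedure comes from C. elegans and needs revalidating here.
3. Subtract this undulation from the posture to isolate turning.
4. Sum each part's absolute angles, so opposite sides cannot cancel.
5. Average both amplitudes around fluorescence peaks during forward travel, since reversals and pauses can carry their own signals.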